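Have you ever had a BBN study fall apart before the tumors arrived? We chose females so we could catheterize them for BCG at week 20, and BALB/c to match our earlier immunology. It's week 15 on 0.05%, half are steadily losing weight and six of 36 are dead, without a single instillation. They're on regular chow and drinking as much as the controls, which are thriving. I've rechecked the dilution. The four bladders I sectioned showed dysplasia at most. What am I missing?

My best bet is that the tumors have arrived, but in the renal pelvis and ureters. On 0.05% BBN and regular chow, most female BALB/c mice can develop invasive upper tract urothelial carcinoma by weeks 17 to 20, losing weight despite normal drinking, with little in the bladder. Obstruction and kidney failure may be what kills them, though that is unproven.

Get your vet involved today and necropsy the sickest two or three alongside an untreated control. Take blood for urea and creatinine, and inspect the urinary tract before cutting anything out. Fix both kidneys with the entire ureters and bladder attached, laid flat on card. Request step sections through both pelvises and ureters even if they look normal, as tumors are often unilateral. Keep liver, lungs, esophagus and stomach too.

The findings should separate the possibilities:

- A dilated pelvis or thickened ureter with a normally sized bladder points to upper tract tumors. Stopping BBN won't reverse these, so bring the endpoint forward to week 17 or sooner.
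- Pus, kidney abscesses or stones suggest infection or benign obstruction. Culture urine and kidney before fixation so that the vet can direct treatment.
- Normal upper tract histology and blood results shift suspicion to toxicity or disease elsewhere, so send the other organs for pathology.

Meanwhile, I'd pause BBN, weigh daily, check for hematuria, provide wet mash of their usual chow, and euthanize at your approved limits, commonly 15 to 20% weight loss, or sooner for hunching and lethargy. Report the unexpected deaths to your animal committee, and have any carcasses refrigerated for the same necropsy, since freezing ruins histology.

If upper tract disease is confirmed, I wouldn't give this cohort BCG. Instillation won't reliably reach those tumors, and early deaths would swamp any treatment effect. Ultrasound can identify hydronephrosis in survivors, and their tissues could still make a useful upper tract study.

For the repeat, pilot female C57BL/6 mice, allowing longer than 20 weeks and checking kidneys and ureters at interim necropsies. Keep the diet fixed, since it may shift the tumor site. If BALB/c is essential, an orthotopic syngeneic implant is the better route, provided you can source a suitable line.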